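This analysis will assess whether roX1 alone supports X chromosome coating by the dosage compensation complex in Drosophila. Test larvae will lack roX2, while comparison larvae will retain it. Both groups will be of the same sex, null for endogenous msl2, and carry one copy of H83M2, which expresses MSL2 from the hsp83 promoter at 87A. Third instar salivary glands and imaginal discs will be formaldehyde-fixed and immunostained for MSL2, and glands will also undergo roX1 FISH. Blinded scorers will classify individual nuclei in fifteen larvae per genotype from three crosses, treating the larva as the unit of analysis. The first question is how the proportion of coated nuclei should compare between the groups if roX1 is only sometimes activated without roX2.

The hsp83 promoter supplies MSL2 constitutively, but the complex needs at least one roX RNA to spread along the X. Comparison nuclei can use either RNA, whereas test nuclei depend on roX1. Patchy silencing of the transgene could also leave nuclei uncoated, but 87A is euchromatic, and both groups carry one copy of the same insertion. Any such silencing should affect both groups and would be visible in the comparison larvae, so it would not explain a deficit specific to loss of roX2.

If roX1 is only sometimes activated, the proportion of coated nuclei should therefore be lower in test larvae. Their glands and discs should be mosaics of coated and uncoated nuclei, while comparison tissues should be coated almost throughout. In test glands, coated nuclei should show roX1 on the X, and uncoated nuclei should show little or none.

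We will compare per-larva proportions for each tissue, accounting for cross, and report the difference with its confidence interval. Equally high coating in both groups would indicate that roX1 alone reliably suffices.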